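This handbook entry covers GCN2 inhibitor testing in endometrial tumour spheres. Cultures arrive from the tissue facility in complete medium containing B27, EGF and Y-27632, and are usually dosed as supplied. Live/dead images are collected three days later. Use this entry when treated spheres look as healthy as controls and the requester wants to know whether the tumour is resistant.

1. Wash, then repeat drug and vehicle with and without Y-27632, because it can abolish core killing.
2. Keep rich medium, since compact spheres deprive their own cores.
3. Compare core death against matched vehicles at 72 hours. Killing only without Y-27632 indicates masking. Always check, because evidence comes from colon cultures and labs' results are mixed.
4. Determine TP53 status, as killing apparently requires its function.
5. Verify drug activity by blockade of starvation-induced ATF4. Glutamine restriction is exploratory, because reports conflict on killing versus protection.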